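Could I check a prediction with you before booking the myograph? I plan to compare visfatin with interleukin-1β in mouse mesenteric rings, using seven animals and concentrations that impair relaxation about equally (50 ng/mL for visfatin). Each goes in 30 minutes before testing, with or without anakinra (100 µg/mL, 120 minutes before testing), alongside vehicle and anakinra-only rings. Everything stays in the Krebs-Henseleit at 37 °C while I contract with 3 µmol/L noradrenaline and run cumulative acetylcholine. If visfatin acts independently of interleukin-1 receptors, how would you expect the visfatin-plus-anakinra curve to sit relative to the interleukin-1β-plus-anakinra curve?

I picture an endothelial cell sitting in anakinra for 90 minutes before either agonist arrives. That is ample time for the protein to reach it through a small ring and occupy its receptors. Could the block still fail in mouse tissue? Human anakinra antagonises mouse interleukin-1 receptors, and 100 µg/mL is about 6 µmol/L, roughly ten thousand times or more a typical interleukin-1β concentration. Nothing is washed out, so the cell stays protected through noradrenaline and acetylcholine. Almost all that excess would have to be lost for blockade to fail, and your interleukin-1β arm checks it directly.

I also wonder whether the cell tires during the wait. Two hours in warm, gassed Krebs-Henseleit is routine, and the vehicle and anakinra-only rings would reveal drift or a direct drug effect. Both agonists are still present when relaxation is measured.

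So I expect the visfatin-plus-anakinra curve to remain impaired, overlapping visfatin alone, while the interleukin-1β-plus-anakinra curve returns to about vehicle. The visfatin combination should show less maximal relaxation, a rightward shift, or both, and will sit higher if you plot remaining contraction. That would support independence from interleukin-1 receptors over this acute exposure, and I would book the myograph.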